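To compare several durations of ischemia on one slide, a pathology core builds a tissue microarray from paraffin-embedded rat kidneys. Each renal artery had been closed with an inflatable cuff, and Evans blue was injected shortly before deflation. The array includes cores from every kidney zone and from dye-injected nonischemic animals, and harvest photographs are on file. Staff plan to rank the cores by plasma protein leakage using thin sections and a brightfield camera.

Immunostain the array for albumin and rank the cores on that signal, reserving Evans blue for gross leak and blood entry.

**1. Why would ranking by blueness mislead?**

Array sections are still thin slices of fixed kidney. Protein-bound dye that has left the circulation can be imperceptible in them, even if the donor organ was inky blue. Red cells that flowed in after cuff deflation do remain blue, so the bluest core may simply hold the most newly arrived blood.

**2. How is the ranking produced?**

Quench tissue peroxidase, apply anti-albumin and a peroxidase-linked secondary, and develop with DAB. Tune retrieval and dilution until nonischemic cores stain faintly, in vessels and small droplets only. Omit those features from scoring. Divide the number of tubules with brown lumens or diffuse brown cytoplasm by the total in each core, and rank within zones. Run no-primary and DAB-only copies of the array to expose color caused by heme.

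**3. How can staff verify the outcome?**

High-ranking cores should generally come from kidneys with blue parenchyma in the photographs. Because the loss of visible dye has had little testing, staff should also view a consecutive unstained section. Clear tubules there that are brown on the immunostain confirm that dye scoring would have missed the leak.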